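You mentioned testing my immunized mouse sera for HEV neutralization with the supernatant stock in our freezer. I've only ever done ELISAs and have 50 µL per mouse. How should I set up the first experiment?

Check the stock before using any serum. HEV in supernatant is mostly wrapped in host membrane, so good antibodies can look inactive. Assume this even for ORF3-null virus from PLC/PRF/5 cells. Strip it with 1% sodium deoxycholate for 2 hours at 37°C, ultrafilter (50 kDa), check for cell toxicity and retitrate the retained virus. Alternatively, ask for a titred, lysate-derived stock.

1. Arrange BSL-2 training with someone who runs the assay, and discuss pregnancy, immunosuppression or liver disease with occupational health first.
2. Practise with known positive and negative sera on PLC/PRF/5 or HepG2/C3A cells in 96-well plates, aiming for 50 to 100 foci per well. The positive should neutralize stripped virus much better than mock-treated virus.
3. Heat-inactivate 10 µL of each serum at 56°C for 30 minutes, keeping the rest frozen. Start with two or three strong ELISA responders.
4. Dilute 6 µL into 114 µL of medium, then make six threefold dilutions, counting this as the first.
5. Mix 60 µL of each with 60 µL of virus, giving 1:40 at the top. Incubate for an hour at 37°C, then add 50 µL to duplicate wells.
6. Include virus-only, cell-only, positive serum and preimmune or adjuvant-only controls.
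7. Replace the inoculum after a few hours, and stain for ORF2 at five to seven days.

The titre is the dilution that halves the virus-only count. Normal mouse serum can inhibit at low dilutions, so trust only effects clearly beyond your negative serum. These titres measure anti-capsid activity and don't establish protection against enveloped virus.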